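How much does a fully repressed promoter express? For T7-family promoters in engineered E. coli, output levels off above background however much repressor is supplied. This floor rises with promoter strength and polymerase abundance, so models that omit it exaggerate repression. In general, a remainder that is negligible in one setting becomes substantial where something magnifies it.

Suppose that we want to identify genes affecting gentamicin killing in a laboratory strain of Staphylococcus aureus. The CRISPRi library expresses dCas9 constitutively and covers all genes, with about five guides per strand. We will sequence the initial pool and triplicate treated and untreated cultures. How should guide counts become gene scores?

Half of this library is in a configuration commonly regarded as inactive. Such labels usually describe a reduction, and hold only while the system is indifferent to what remains. The slight repression from template-strand guides corresponds to the promoter's leak, and a gene's dosage sensitivity supplies the magnification. For ribosomal genes, the effect happens to be protection from bactericidal antibiotics. Since strong, coding-strand guides against these genes vanish before treatment, discarding the weak ones would erase the whole class.

A promoter's leak calls for a correction term, but these guides deserve their own analysis as partial loss-of-function alleles. Label guides by strand and never average the two classes. Calculate log2(stressed/untreated), taking the null from non-targeting or neutral intergenic guides. Use coding-strand guides where at least two have adequate untreated counts. For essential genes that have lost them, score template-strand guides, treating flat results as inconclusive. Plot these by functional class, expecting ribosomal genes to shift upward, and confirm protection with absolute colony counts.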